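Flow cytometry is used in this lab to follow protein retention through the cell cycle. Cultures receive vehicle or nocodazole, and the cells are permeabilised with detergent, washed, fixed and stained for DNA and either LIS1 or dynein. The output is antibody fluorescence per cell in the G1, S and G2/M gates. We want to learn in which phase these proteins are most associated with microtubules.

Each event arises when an extracted cell passes the laser and all its remaining fluorescence is summed, including that of the nucleus. Nocodazole can recruit dynein and LIS1 to the nuclear envelope, which withstands extraction. Treated cells are therefore no fixed background to subtract: treated minus vehicle equals gain on other structures minus loss from microtubules.

1. Establish the dose by tubulin microscopy, trying 6 µM nocodazole for one hour first. Expect a few resistant fibres. Include vehicle and a 30-minute, 6 µM taxol sample for comparison with stabilised polymer.

2. Release soluble protein at 4°C for five minutes in 100 mM PIPES pH 6.9 containing 30% glycerol, 5 mM MgCl2, 1 mM EGTA and 0.1% each of Triton X-100, NP-40, Tween-20 and 2-mercaptoethanol, then fix. This recipe is meant for attached cells, so check that control microtubules survive your handling.

3. Stain parallel tubes for tubulin and EML4 or MAP4, whose decline validates the treatment. Avoid dynein, dynactin, BICD2 and LIS1 as standards, because all can increase.

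4. Subtract the staining-control signal and calculate log2(drug/vehicle) from the median in each DNA gate, using replicate cultures. Keep the gates separate, because dynein normally goes to nuclear pores in G2 and the drug response may depend on phase.

5. Read a nocodazole decrease as possible microtubule association and an increase as possible relocation. No change may mean that the two cancel or that a weak binder escaped. Taxol need not raise a real binder.

6. Image both treatments before and after extraction, scoring the nuclear rim separately from fibres. This is the decisive step, because a conventional cytometer cannot tell them apart. It also tests whether an effect with limited fractionation evidence holds in your cells.

7. Label the plots "retained protein". Compare microtubule association between phases only where the images support that assignment.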